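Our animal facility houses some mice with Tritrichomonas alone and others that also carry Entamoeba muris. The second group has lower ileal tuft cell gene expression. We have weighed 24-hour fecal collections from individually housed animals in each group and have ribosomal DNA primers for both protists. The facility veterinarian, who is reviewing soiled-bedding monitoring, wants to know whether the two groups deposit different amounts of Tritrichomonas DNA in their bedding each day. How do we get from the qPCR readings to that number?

Run qPCR on the feces and multiply copies per gram by daily fecal mass. The reasoning follows the DNA from mouse to instrument.

Protists live in the gut, and some fraction leaves in pellets. Daily output is therefore the resident population's DNA multiplied by the fraction shed per day. That fraction need not be constant, which is why feces can conceal a cecal decline. Anyone explaining the tuft cell difference would need cecal contents. The veterinarian, however, is asking about the DNA that reaches the bedding. Feces measure that output directly, and no inference about residents is required.

1. A mouse produces M grams of feces daily, containing C copies per gram. Its daily output is C × M.
2. Mix each collection and weigh a portion of mass m, about 0.15 g. Bead-beat it before and after five minutes at 95°C, and elute the DNA in V microliters. With complete recovery, the eluate contains C × m copies.
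3. A reaction receiving v microliters of eluate contains N = C × m × v/V copies.
4. Cycle threshold falls linearly with log N, so a standard curve gives N. Dilute purified amplicon from 10⁷ copies downward. Since a base pair weighs about 660 g/mol, stock copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs).
5. Rearranging gives daily output = N × (V/v) × (M/m). Multiply by any template dilution factor.
6. Compare log daily output between groups, with each mouse as one observation and sex as a covariate. Report the ratio and its confidence interval.

Recovery is incomplete in practice, so process both groups alike and check for inhibition with a diluted template. Express the answer as copies per day. Genome content differs among life stages, and DNA alone does not establish how many organisms are alive.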